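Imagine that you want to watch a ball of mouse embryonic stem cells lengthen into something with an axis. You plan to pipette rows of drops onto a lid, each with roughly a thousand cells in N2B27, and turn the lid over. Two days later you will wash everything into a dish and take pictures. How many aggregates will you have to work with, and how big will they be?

Those pictures are the end of a chain of events. Cells gather within drops, you mix the drops together, and software decides which objects are large enough to count. With serum and LIF, the first event gives one aggregate per drop. With N2B27, it gives several, and they are unequal. Mixing then hides where they came from, and the software may throw away the smallest. So if you equate drops with aggregates, you believe you have fewer, bigger and more similar objects than you really made.

What should you do? Count your suspension and put it into a non-adherent, round-bottomed 96-well plate, where you get one aggregate per well. Use a few hundred cells, because big aggregates become disorganised or push out in several directions. The ideal number is unsettled, so begin around 300 and explore between 200 and 800. Keep the aggregates apart, or they can fuse. And measure them before you write the word "uniform". Wells are the best bet, but that falls short of proof that they beat drops, since cell number and the particular run could account for some of the difference.

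Perhaps your apparatus forces you to use drops. Then look before you wash. Photograph ten or so at 48 hours, count and measure the aggregates, and call the mean count k. Your yield is the number of drops, times k, times the fraction you recover. The average starting cell number is at most what you put in a drop, divided by k. Keep the small aggregates in your analysis, and show both the counts per drop and all the sizes.

For the rest of you, the choice is straightforward. Put about 300 cells in each round-bottomed well, add the Wnt agonist CHIR99021 at 48 hours, and remove it at 72.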